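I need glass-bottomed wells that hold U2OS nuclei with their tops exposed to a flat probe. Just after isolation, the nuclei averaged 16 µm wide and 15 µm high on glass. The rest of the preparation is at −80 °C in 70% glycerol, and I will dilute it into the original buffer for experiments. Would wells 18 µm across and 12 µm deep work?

Those wells could leave your nuclei loose and below the rim, because shrinkage from this storage can outlast dilution. Provisionally multiply fresh width by 0.74 and height by 0.67, giving about 12 and 10 µm. Keeping your margins then gives wells 14 µm across and 7 µm deep.

These factors rest on limited evidence. Before ordering, measure width and height separately on at least 20 thawed nuclei, on glass, in the final buffer and at your working delay. Build around that distribution, adding clearance last.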